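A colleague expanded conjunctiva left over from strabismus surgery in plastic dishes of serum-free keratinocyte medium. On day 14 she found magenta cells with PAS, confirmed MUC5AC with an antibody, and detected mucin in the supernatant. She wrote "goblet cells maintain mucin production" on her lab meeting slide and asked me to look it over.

Her claim is premature. Leftover mucin could supply every signal even with the transcript gone and intact protein nearly exhausted. She should repeat the culture, saving fresh donor epithelium as the baseline. On days 7 and 14, she should measure MUC5AC mRNA by RT-qPCR, blot for MUC5AC around 500 kDa and above, and assay cellular and secreted mucin per cell protein over equal intervals. Her sentence stands only if message and large protein remain clear beside the baseline and all four measures hold through week two. Absent transcript overrules positive staining.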